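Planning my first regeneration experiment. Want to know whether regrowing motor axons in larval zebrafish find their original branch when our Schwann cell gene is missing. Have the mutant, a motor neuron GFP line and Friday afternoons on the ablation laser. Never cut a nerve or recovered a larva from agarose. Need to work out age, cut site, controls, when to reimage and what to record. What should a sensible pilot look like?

I'd cut trunk motor nerves at 5 dpf and score dorsal versus ventral branch choice 48 hours later. That means Sunday fertilizations, weekend imaging and approval covering feeding-stage larvae.

Spend the first Friday practicing on ten GFP siblings. Anesthetize in about 0.016% tricaine, mount laterally in 1% low-melting-point agarose cooled until barely warm, and raise laser power until you get a clean gap without muscle damage. To recover them, flood with embryo medium, tease the agarose away with forceps and house them individually.

Then try eight to ten mutants and as many siblings, blinded. Image first, because mutant nerves may already be abnormal. Cut two nerves per larva at consistent midtrunk segments, between the cord exit and branch point, leaving an uncut neighbor as a control. Confirm distal fragmentation at about 4 to 6 hours, since bleaching can mimic a cut, and reimage at 24 and 48 hours.

Record laser settings, survival, gap crossing, thickness of each regrown branch and off-path fascicles, treating the larva as your replicate. If mutants barely regrow, add 72 hours to distinguish delay from failure, and check that Schwann cells are present.

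Whole-nerve GFP shows whether branches refill. To show that an axon finds its own original branch, follow up with sparse labeling by injecting an mnx1-driven red reporter at the one-cell stage.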